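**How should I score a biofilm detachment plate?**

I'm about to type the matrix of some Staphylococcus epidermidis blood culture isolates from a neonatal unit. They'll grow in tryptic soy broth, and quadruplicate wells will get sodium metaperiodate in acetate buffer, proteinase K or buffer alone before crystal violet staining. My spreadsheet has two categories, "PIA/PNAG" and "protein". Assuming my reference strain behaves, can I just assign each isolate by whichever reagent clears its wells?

**Best answer**

Your readings come from whatever stays attached after treatment and rinsing, so a dark well tells you only that the reagent failed to dislodge it. Some PNAG-dependent biofilms stay put in periodate while the reference washes away. They can need protein as well, so your "protein" column could collect mixed matrices.

Include wells with dispersin B, which breaks down PNAG. After washing, add 200 µl at 20 µg/ml in water and leave for 30 minutes at 30°C. Rinse and stain, checking that matched water-only wells are well above background. Anything removed beyond the spread of your quadruplicates counts as PNAG dependence.

Experience with periodate varies, and some labs have no trouble, so compare both reagents on your isolates, with ATCC 35984 and a known PNAG-independent biofilm. If both work, periodate is fine for that strain and protocol. If only dispersin B works, keep using it. A response to periodate alone doesn't identify PNAG, and no response to either leaves it undecided.

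Finally, add a "mixed" column for isolates that lose biofilm to each enzyme.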